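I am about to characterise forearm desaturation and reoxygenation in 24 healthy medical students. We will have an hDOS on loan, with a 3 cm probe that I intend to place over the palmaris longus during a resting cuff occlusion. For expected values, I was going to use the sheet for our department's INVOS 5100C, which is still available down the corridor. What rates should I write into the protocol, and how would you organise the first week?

Copying the department's figures is the usual shortcut, and here it would make healthy students look abnormal. On this muscle, saturation falls about half as fast on hDOS as on that INVOS, and it also climbs back more slowly. Resting readings differ by just a few points, so they will give you no warning.

You need figures for your own instrument, geometry and muscle. The hDOS guide values of about 4 points per minute down and 1 point per second up apply to brachioradialis at 2.5 cm, under about 4 mm of fat. Your site and spacing differ, so even those need a pilot.

On the first day, recruit a few volunteers, locate and mark the palmaris longus, and measure their blood pressure.

Over the next two days, record each person on hDOS. After a stable baseline, hold the cuff at 50 mmHg above systolic for 3 minutes, making sure that the finger pulse is gone, then release and follow the recovery. Wait 30 minutes and repeat at the same mark with the INVOS. Watch for flat stretches at 15% or 95%, which are the limits of its range.

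On the fourth day, tabulate the slope over the first minute, the lowest saturation and the recovery rate. Accept a borrowed value only where it differs from your hDOS result by no more than the scatter among volunteers. Expect the INVOS rates to fail that test. A pilot this small can reveal a big discrepancy, but it will not explain it or show which machine is nearer the truth.

On the fifth day, write your own values into the protocol wherever the borrowed ones failed. You could release at a piloted saturation target, as fixed timing is not proven superior and may add variability to recovery. For simplicity, though, keep the 3-minute occlusion and run all 24 students on hDOS at that one site.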